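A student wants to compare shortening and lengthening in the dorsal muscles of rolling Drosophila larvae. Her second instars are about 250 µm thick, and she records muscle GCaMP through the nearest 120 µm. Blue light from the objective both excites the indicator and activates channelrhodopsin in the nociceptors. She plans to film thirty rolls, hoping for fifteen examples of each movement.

**What will she mostly see, and why?** Roughly 80% of rolls should show contraction into the C-bend, because larvae roll toward nociceptive input and she images the stimulated side.

**How can she get fifteen relaxing views?** She can record about ninety rolls, allowing six per example, or activate the downstream Goro command neurons, which can yield both views.

**How should she check her plan?** She should count contracting and relaxing views in a pilot, since the ratio is provisional. Counting clockwise and counterclockwise turns cannot reveal the imbalance.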